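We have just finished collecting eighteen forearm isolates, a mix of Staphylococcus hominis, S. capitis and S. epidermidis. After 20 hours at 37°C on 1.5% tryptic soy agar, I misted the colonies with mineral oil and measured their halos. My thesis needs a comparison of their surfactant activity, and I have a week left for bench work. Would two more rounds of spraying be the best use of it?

Use the week to pair the halos with drop spreading on colony extracts. Your species may secrete different phenol-soluble modulins, and any that linger near the colony will be underrated however often you spray. Poor solubility is the suspected reason. Little is known about how often this reorders isolates, so test all eighteen both ways.

1. Spot 5 µL from three independent cultures per isolate onto paired plates, and incubate as before.
2. Spray one set, photograph at once, and measure halo width from the colony edge.
3. Scrape each colony from the other set into 500 µL of sterile water and vortex for 10 seconds. Equalize optical density if growth differs.
4. Pipette 20 µL onto flat Parafilm, alongside water and 1% SDS. Photograph at one minute and convert diameters using (sample − water) / (SDS − water).

Give your thesis two rankings, with drops describing recoverable activity and halos describing surface reach. Strong spreading with a small halo suggests surfactant held at the colony. Repeat any such mismatch, and keep the two values separate.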